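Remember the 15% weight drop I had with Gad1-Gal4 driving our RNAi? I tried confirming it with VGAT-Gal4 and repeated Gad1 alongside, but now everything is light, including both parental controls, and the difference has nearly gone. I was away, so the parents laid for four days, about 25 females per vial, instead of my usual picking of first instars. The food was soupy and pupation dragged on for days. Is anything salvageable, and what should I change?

This is almost certainly overcrowding. Four days of laying by 25 females gives hundreds of larvae, which explains the soupy food, straggling pupation and light controls. Food limitation can mask a growth difference, so this run neither refutes your 15% drop nor tests VGAT.

Keep the weights in your notes, but don't pool or rescale them. The parents are reusable if you still have them and removed them before their offspring emerged.

1. Repeat both drivers together with all parental controls, on one food batch at your original temperature.
2. Collect eggs for about four hours on yeasted juice plates, then pick 30 to 40 first instars per vial, or your previous number.
3. Aim for six vials per genotype over two collections, and analyse vial means.
4. Weigh at the same stage as before, sexes separately, and check that controls are back to their usual weight.

If Gad1 repeats and VGAT doesn't, compare their expression patterns and knockdown strength. Even agreement won't establish a GABAergic requirement, because common versions label different, only partly GABA-positive larval neurons, and VGAT includes the growth-regulating insulin cells. Add a Dilp2-Gal4 cross to test those cells, and check both patterns against GABA and Dilp2 staining. If controls remain light at low density, look at the food and incubator.

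Next time you're away, ask someone to flip about five females per vial daily. It is less exact than picking, so count the pupae and exclude vials outside a range you set beforehand.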